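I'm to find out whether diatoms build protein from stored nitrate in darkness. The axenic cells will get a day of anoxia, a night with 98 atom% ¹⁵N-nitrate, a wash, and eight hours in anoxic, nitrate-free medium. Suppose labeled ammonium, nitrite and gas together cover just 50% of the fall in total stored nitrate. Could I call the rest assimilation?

That would be inferring a process by subtraction, with all atoms on one side and only tagged atoms on the other. Whenever a reservoir keeps some of its old contents, these leave alongside the tracer, and their products escape the tally. My reservoir is the cells' nitrate, which may well outlast a day without oxygen. I could end up reporting ordinary ¹⁴N-ammonium as protein.

So no, not yet. Even nearly pure tracer can leave a starved store about half labeled, which would explain the whole gap. I'll harvest three washed samples at time zero, extract by freeze-thaw cycles, allow for adhering water, and measure the ¹⁵N share of their total nitrate. Each labeled product gets divided by that share. If it is 0.5, my 50% becomes 100%. Only a remainder that survives this correction would justify looking for ¹⁵N in protein.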